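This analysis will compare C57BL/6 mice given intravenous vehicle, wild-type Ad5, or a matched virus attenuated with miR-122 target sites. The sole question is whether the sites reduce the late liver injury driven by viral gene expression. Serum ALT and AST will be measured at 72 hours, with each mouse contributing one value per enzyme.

The standard analysis uses one late bleed, which can overlook an early enzyme rise, such as Δ24 Ad5-RGD causes at 12 hours in unexposed BALB/c mice. That matters when judging overall liver safety. Our question concerns only late, expression-driven injury, and 72 hours falls within that phase.

Since laboratories differ in the late injury they see, we will confirm that wild-type virus raises enzymes above vehicle at our dose. We will then compare the two viruses on log-transformed ALT and AST, using the single bleed as planned.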